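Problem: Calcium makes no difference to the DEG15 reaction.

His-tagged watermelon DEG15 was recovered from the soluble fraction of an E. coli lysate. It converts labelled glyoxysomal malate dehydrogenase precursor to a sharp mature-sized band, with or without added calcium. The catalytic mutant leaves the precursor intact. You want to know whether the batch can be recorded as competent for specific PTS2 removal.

This pattern can arise when a general protease meets an unusually susceptible junction. Even an unrelated cysteine endopeptidase cuts this precursor correctly. Watermelon DEG15 appears to process PTS2 as a calcium-favoured dimer and to act as a general protease as a monomer, so either activity could explain your band. The mutant identifies the responsible enzyme but cannot establish specificity.

To resolve it, let two other substrates decide.

1. Translate radiolabelled thiolase and glyoxysomal citrate synthase precursors. Keep malate dehydrogenase only as an indicator of proteolysis. Spin out aggregates at 50,000 × g for 20 minutes.
2. Purify fresh enzyme and inspect it on a gel. Breakdown worsens overnight at 4°C and returns after size exclusion.
3. Mix 10 µL enzyme with 10 µL substrate. Compare 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA at 30°C, for three hours and overnight.
4. Include buffer-only and inactive-enzyme reactions and mature size markers.
5. Separately incubate enzyme with 0.13% β-casein at 30°C, sampling at 0, 4 and 24 hours. Digestion shows general protease activity.

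Accept the batch only if thiolase and citrate synthase both yield discrete mature-sized products missing from the negative controls. Weaker processing with chelators adds support. Reject a batch that processes malate dehydrogenase alone.

All bacterial batches may fail, perhaps through incomplete folding, and calcium with calmodulin may not help. Keep the standard and test your constructs in a deg15 knockout plant, retaining their peroxisomal targeting signal. Immunoblot for precursor and mature thiolase and malate dehydrogenase, both of which depend on DEG15 in plants. Full-length DEG15 should restore processing. Confirm that inactive variants accumulate as protein, since transcripts cannot exclude instability.

This advice rests on one expression system with no successful recombinant control, and the reaction conditions are unproven. Other preparations might work. If possible, use plant-derived dimer to confirm cleavability and set thresholds before routine use.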